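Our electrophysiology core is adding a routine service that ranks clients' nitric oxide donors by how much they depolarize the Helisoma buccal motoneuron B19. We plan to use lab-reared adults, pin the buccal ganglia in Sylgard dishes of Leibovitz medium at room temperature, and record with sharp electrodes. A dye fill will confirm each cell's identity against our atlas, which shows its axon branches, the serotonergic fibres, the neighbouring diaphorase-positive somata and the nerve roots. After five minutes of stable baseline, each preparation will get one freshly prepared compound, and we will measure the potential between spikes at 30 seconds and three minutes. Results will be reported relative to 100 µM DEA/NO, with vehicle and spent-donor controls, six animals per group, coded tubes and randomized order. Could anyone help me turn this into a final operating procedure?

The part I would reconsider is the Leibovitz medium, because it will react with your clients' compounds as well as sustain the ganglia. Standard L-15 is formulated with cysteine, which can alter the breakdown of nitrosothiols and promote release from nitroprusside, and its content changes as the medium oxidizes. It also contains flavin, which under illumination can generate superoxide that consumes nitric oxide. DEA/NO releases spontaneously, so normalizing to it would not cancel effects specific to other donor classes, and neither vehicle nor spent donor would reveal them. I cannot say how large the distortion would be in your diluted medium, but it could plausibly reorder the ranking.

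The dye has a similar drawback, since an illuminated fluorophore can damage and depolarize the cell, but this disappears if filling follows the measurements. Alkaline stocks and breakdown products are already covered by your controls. The diaphorase-positive neighbours raise a different question: how much nitric oxide is B19 receiving before you add any? That stain marks likely NO synthase, and the gas needs no synapse to reach nearby cells. If they release it steadily, B19's response could already be near its ceiling. Good donors would then look inactive, and you would be dividing by a reference close to zero. The atlas cannot establish this, but it justifies a test before you rank anything.

Incubate ganglia with an NO synthase inhibitor such as L-NAME, alongside time-matched vehicle incubations, and compare their responses to 100 µM DEA/NO. Donors bypass the enzyme, so a larger depolarization after inhibition would support saturation by the ganglion's own supply. In that case, make the incubation standard for every preparation. Record in Helisoma saline to avoid the medium's chemistry, keep your timings, coding and controls, and fill the cell last. Accept client compounds only once the reference clearly separates from spent donor.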